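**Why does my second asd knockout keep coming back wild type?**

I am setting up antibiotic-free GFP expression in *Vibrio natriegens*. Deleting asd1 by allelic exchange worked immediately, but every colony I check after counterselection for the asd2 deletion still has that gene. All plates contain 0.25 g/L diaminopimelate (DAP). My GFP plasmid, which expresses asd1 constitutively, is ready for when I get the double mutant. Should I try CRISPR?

This pattern arises when cells that complete the deletion die, leaving only those that kept the gene. Supplied DAP apparently cannot sustain *V. natriegens* without its own synthesis, so CRISPR is unlikely to help. Weak import is the suspected, untested explanation.

Put your asd1 plasmid in now, checking that it is compatible with the editing vector and lacks the deletion arms. Then delete asd2 while selecting for that plasmid, and confirm by flanking PCR and sequencing. To check the diagnosis, edit an empty-vector strain on DAP in parallel.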